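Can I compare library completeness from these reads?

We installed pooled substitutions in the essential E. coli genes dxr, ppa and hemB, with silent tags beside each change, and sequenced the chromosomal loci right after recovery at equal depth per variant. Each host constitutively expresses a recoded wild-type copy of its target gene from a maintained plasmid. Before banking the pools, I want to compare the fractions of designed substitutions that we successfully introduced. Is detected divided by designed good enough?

Yes, that calculation answers your question, and you can use the reads you have.

Sampling right after recovery causes trouble when cells depend on the edited gene and presence is taken as proof that a variant works. Defective variants then linger for different periods in different genes, inflating apparent tolerance unevenly. Such experiments need further passaging, initially about 15 generations, until losses level off in every pool.

Your hosts keep making wild-type enzyme from the plasmid. A cell with an inactive chromosomal copy is therefore still supported, and there is no delayed loss of inactive variants to wait for. Extra passages would take time and could lose rare edits by chance.

Count reads that contain both the intended change and its silent tags, apply the same detection threshold to every pool, such as ten reads, and divide the number of substitutions detected by the number designed. Report the result as editing coverage, since it says nothing about whether the altered enzymes function, and go ahead and bank the pools.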